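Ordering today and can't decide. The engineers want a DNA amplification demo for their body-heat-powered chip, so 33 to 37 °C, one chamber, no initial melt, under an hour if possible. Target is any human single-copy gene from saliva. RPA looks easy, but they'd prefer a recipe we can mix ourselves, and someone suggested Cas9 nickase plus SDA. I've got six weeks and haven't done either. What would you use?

I'd use RPA and order a kit today. It needs no melt and usually takes 20 to 40 minutes at your temperatures. Cas9 nickase plus SDA means optimizing two guides, primers and several proteins, which could easily consume your six weeks.

1. Order a basic kit, human genomic DNA and three forward and three reverse primers for RPP30, each 30 to 35 bases long, giving 100 to 200 bp products.
2. Screen the pairs at 37 °C with 10 ng DNA and 480 nM of each primer, adding 14 mM magnesium acetate last. Include blanks, and clean up products before running gels.
3. Test the winner at 33 °C without shaking, as on the chip.
4. Move to saliva, starting with purified DNA, then trying alkaline lysis and neutralization. Keep crude lysate below about 10% of the reaction.
5. Reserve two weeks for the chip. For sealed fluorescence detection, use an exo kit and probe.

You can also mix RPA yourselves from T4 UvsX, UvsY, gp32 and Bsu polymerase, with dNTPs, PEG, ATP, phosphocreatine and creatine kinase. Order these now if the recipe matters, and follow Piepenburg and colleagues (2006), keeping the kit as your fallback. I'd only choose Cas9 if CRISPR itself were the selling point.

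Wear a mask during setup, since your own DNA is also a target.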